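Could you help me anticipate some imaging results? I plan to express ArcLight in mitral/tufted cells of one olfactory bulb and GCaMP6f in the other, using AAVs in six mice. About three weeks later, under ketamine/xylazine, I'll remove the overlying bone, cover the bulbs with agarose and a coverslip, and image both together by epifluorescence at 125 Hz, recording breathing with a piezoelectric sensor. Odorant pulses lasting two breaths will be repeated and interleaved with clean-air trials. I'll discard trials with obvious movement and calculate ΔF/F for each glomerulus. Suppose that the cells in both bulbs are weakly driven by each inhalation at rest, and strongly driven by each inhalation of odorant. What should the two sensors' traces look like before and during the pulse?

ArcLight dims when membranes depolarise, including below spike threshold, and responds within tens of milliseconds. GCaMP6f brightens with calcium entry, largely associated with spikes, and its population signal decays over a few hundred milliseconds. With anaesthetised breaths roughly 300 to 500 ms apart, ArcLight can recover substantially between inhalations, whereas GCaMP6f will partly accumulate. Sampling at 125 Hz is ample for both.

The camera also responds to tissue displacement and to absorption by blood. Even silent neurons could therefore show ripples at the breathing and heart rates. Agarose and a coverslip reduce pulsation, but rejecting obvious movement does not remove the remainder. An artefact of roughly a few tenths of a percent could rival the weak resting ArcLight signal, although it would be small beside strong odour responses. Clean-air trials and breath-triggered averaging both retain it. The opposite sensor polarities offer a check: neural activity should dim one bulb and brighten the other over glomeruli, whereas absorption changes should move both alike and motion should concentrate at vessel edges.

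Odour-evoked increases in blood volume could also mimic ArcLight dimming. These generally develop over a second or so, and would distort the tail of a two-breath response much more than its prompt peaks.

Before the pulse, ArcLight should show small downward deflections with each breath, and GCaMP6f small, smoother upward ones, which may be undetectable if the drive is mostly subthreshold. Either may need averaging, and the resting ripple should be called neural only after checking its sign and location. During the pulse, ArcLight should show two distinct dips of roughly one to a few percent. GCaMP6f should show a much larger rise, roughly ten percent or more, with later peaks, the second riding on the first, and a slower return to baseline.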